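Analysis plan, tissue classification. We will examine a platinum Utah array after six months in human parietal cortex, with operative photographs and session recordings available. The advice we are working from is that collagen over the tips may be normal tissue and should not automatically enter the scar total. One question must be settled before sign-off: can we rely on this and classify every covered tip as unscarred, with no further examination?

No. Native pia can cover the tips of human explants, but that does not identify the tissue on this one, and both pia and scar contain collagen. We will therefore outline vessels in second-harmonic images of the uncleaned device and align them with the photograph taken before insertion. Agreement establishes that pia is present without clearing the region of scar. We will also search that region's recordings for large spikes, which count against failed entry. Only matched tissue will be classified as containing pia, and other coverings will remain unassigned.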